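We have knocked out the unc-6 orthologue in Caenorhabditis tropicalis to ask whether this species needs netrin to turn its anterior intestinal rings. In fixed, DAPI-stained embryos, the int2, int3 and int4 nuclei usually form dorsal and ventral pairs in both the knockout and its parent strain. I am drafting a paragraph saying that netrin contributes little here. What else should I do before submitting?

Hold that conclusion until you have seen cell outlines. In C. elegans, normal-looking nuclei conceal nearly complete rotation failure in netrin mutants. Image live embryos with separate colours for gut and surrounding membranes, then view each ring end-on. Use the ventral neurons and the hypodermis between the dorsal muscles as midline markers. Both cell boundaries must circle away from them in the same direction, yielding dorsal and ventral cells. Follow left and right identities from the outset to catch reversed turns. These criteria come from elegans, so verify timing and direction in your parent strain.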